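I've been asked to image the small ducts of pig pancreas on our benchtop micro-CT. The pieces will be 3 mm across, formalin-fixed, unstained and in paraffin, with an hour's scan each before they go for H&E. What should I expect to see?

Every space I want to trace will be full of something. An edge shows only as well as its two sides differ, so a filler that resembles its surroundings probably hides fine structure, especially under a weak beam. Here I'd have duct wall against wax, and might record too few branches.

For pancreas that's only a suspicion. Wax can give cellular detail, but laboratories get mixed results, and liver can be difficult. I'll pilot a narrow paraffin core with a much longer scan, drift correction and phase retrieval, then check it against its own stained sections.

If ducts are missing, I'll try freeze-drying fixed, unstained spares and scanning them dry. In liver this reveals the microanatomy, and embedding afterwards still allows H&E and some immunostaining. Architecture largely survives there, though volume can fall to about 30%. Pancreas needs its own validation, so I'll measure pieces before and after drying and process a neighbouring piece conventionally.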